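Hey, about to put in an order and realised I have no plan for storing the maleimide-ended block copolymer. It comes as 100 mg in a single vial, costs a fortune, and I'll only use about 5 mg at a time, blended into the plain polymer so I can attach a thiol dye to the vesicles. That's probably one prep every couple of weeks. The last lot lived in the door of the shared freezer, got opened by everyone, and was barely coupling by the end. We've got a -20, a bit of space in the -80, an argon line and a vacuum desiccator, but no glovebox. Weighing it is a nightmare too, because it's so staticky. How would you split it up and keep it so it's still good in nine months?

I'd split it into twenty single-use dried films at -80, which should comfortably last nine months.

Let the vial reach room temperature, dissolve everything in 2 mL of anhydrous, amylene-stabilised dichloromethane, and dispense 100 µL portions into glass vials with a gastight syringe. That gives 5 mg each without weighing. Keep the stock capped between portions.

Blow down with argon, dry overnight in the vacuum desiccator in the dark, backfill with argon and close with PTFE-lined caps. Store in your own sealed box with desiccant, since moisture probably killed the last lot.

Warm each vial before opening and add your plain polymer solution directly. Maleimide also hydrolyses during vesicle preparation, so keep hydration short and couple promptly at pH 6.5 to 7.0. Record the first prep's labelling as your benchmark.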